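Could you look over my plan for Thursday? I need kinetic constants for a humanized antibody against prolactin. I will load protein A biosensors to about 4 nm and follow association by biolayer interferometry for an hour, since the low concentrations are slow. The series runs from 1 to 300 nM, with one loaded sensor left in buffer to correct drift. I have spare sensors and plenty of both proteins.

Each trace will record prolactin arriving minus antibody departing. Your buffer sensor measures the departure of free antibody, but some antibodies come off protein A faster with antigen bound. Losing a tenth of your load would erase 0.4 nm, enough to create a low, early plateau and probably inflate the observed rate.

1. Before Thursday, put equally loaded sensors into 300 nM prolactin, an irrelevant protein, and buffer. Add an irrelevant antibody in prolactin.
2. Keep recording long after the curve flattens, for up to two hours. This matters most, because stopping early hides the downturn.
3. Examine unsubtracted data. If only the specific pair declines faster than the buffer sensor, prolactin is promoting release. The traces need not cross.
4. In that case, run your series with antibody covalently bound to amine-reactive sensors. Brief, dilute associations lessen the distortion but may never reach equilibrium.
5. Otherwise, keep your planned subtraction. Since the steps last an hour, confirm the shapes and constants on a covalent surface before reporting them.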